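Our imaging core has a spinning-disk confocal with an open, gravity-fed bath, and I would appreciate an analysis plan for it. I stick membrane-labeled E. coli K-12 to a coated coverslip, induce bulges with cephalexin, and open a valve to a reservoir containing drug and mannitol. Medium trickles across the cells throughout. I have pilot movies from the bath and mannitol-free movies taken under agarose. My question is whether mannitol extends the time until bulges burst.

Your bath exposes bulges to moving liquid just as a microfluidic channel does. A mild current can separate them from cells, halting the growth that drives rupture. Against agarose, that persistence would look like protection by mannitol. Give priority to the first two steps.

1. Add a control reservoir containing drug medium without mannitol. Match the bath, coating, label and valve switch, and confirm equal flow rates. Make this your reference.
2. Follow each bulge's connection to its cell. Call it detached once you see a gap or independent motion, and afterward track sphere and body separately. Look closely whenever growth stalls.
3. Acquire an image at least every two seconds, giving up deep stacks if necessary. Allow for survival of tens of minutes.
4. Set time zero where the fitted radius crosses one resolvable cutoff, for example 0.2 μm. Where a cell has multiple bulges, time whichever ruptures first.
5. Stop at bursting and read the radius from the last intact image. Keep a separate count of events briefer than one frame or one second, whichever is longer. Censor anything that leaves the field, is lost from the optical section or survives the recording.
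6. State the proportion detaching with each reservoir, and plot lifetimes both with those bulges and without them. Handle detachment as an event competing with rupture. Filtering it out is insufficient, because the longer a bulge lasts, the more opportunity it has to come loose.
7. Compare mannitol with the bath control using distribution-free methods and bootstrap intervals, as the times will probably be close to exponential.

Support for the flow effect is modest, and these scoring rules are unvalidated safeguards, so test your own rig. Trace the radii of the most persistent bulges and see whether they level off after separation. If bulges that remain connected also outlast those under agarose, slow or stop the drip and examine differences such as the coating.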